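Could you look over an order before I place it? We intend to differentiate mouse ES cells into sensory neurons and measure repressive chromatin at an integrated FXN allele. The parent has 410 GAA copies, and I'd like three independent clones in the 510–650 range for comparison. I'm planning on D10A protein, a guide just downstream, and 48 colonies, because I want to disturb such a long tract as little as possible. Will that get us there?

Probably not, so put wild-type Cas9 on the order. At an FXN tract of about 400 copies in these cells, nicking produces no detectable lengthening. A single neighboring cut leaves roughly 90% of clones the same length and gives a few percent an extra 100–240 or so repeats, which suits your range. Here is my plan.

1. Combine 122 pmol of wild-type Cas9 with 230 pmol of one guide cutting 13 bp downstream, and electroporate two million cells.
2. Transfer from feeders to gelatin two days later, and pick ten days after electroporation.
3. Check the yield before scaling up, as labs differ in their results. Size about 96 clones apiece from cut, mock and same-guide D10A samples.
4. Compare PCR products spanning the repeat with the parent's, counting only longer products verified by long reads.
5. Sequence the flanks, because an indel could confound your chromatin comparison.

At a few percent, 48 colonies would give perhaps one or two hits. To get three, prepare to pick up to about 300 cut clones.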